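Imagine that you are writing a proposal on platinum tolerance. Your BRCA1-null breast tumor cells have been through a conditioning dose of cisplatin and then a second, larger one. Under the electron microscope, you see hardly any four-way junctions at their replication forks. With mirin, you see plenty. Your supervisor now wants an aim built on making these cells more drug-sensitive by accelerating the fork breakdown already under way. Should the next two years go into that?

MRE11 works in two places: on reversed forks, and in the competing pathway where PRIMPOL reprimes and leaves gaps. Inhibit it and you disturb both. So those extra junctions might be forks you saved, or forks that reversed only because you added mirin. That second possibility is still a hypothesis, drawn from few cell lines, but your aim assumes breakdown that you haven't demonstrated.

How would you demonstrate it? Run fibers under the same dosing, with twenty minutes of IdU, then sixty of CldU plus cisplatin. Measure IdU on two-color fibers. Without conditioning, expect tracts to shorten by nearly a third, and mirin to prevent it. Do conditioned cells still show that loss?

Next, put the mirin away and count junctions in matched BRCA1-proficient cells, where reversed forks survive. Does conditioning lower the count? Replicate well, because the change may be small, and score internal daughter-strand gaps throughout.

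If conditioned null cells show mirin-sensitive shortening, your premise stands. If their tracts stay long, gaps increase and protected cells reverse less, test PRIMPOL by depletion and rebuild the aim around repriming.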